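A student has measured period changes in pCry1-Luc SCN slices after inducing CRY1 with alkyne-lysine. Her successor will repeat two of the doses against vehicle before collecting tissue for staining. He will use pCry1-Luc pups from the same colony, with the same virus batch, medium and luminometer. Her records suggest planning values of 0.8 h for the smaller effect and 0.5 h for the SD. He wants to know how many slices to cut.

Write each measured period change as Δ = v + f(dose, line) + ε, where v is the vehicle change, f is the response to CRY1 and ε is slice variation with standard deviation σ. Subtracting the vehicle mean leaves an estimate of f.

Borrowing f becomes unsafe when the line changes. PER2::Luc modifies a binding partner of CRY1, and estimates from it can understate responses in pCry1-Luc SCN. Here both students use pCry1-Luc under the same conditions, so f carries over and needs no upward correction.

The ordinary calculation follows. A difference between two means of n slices has variance 2σ²/n. Detecting an effect d requires d/√(2σ²/n) to reach the sum of the normal quantiles for significance and power. Two comparisons sharing a two-sided 5% error rate give 2.24, and 80% power gives 0.84. Thus n = 2 × (3.08)² × (σ/d)², or about 19 × (σ/d)², plus one for small samples.

Substitution gives 19 × (0.5/0.8)² + 1 ≈ 8.4. He needs nine usable slices per group, with spares to match her usual losses.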